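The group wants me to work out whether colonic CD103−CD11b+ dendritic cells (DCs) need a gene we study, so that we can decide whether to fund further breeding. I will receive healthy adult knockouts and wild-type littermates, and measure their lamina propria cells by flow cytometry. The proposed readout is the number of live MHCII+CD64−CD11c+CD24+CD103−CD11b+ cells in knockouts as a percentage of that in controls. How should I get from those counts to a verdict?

My verdict depends on what any surviving cells are. In healthy colon, this gate contains conventional DCs, CD14+ DCs and macrophages that lack CD64, F4/80 and CD88. If the gene were essential only to DCs, the remaining macrophages could make complete dependence look partial. Dumping CD14 would instead hide whatever happens to the CD14+ DCs.

I also cannot assume that the two DC populations respond alike. In hCD207-DTA mice, most of this gate's conventional DCs disappear while both CD14+ subsets persist.

So I will stain CD14 and CD26 together, with a CD26 isotype control, in matching colon regions. After excluding Ly6C+, CD64+ and CD88+ cells and drawing the proposed gate, I will count CD14−CD26+ conventional DCs, CD14+CD26+ DCs and CD14+CD26− macrophages in every mouse. A fixed correction would be useless, since the knockout could change the proportions.

I will calculate three knockout-to-control ratios and base the breeding recommendation on the two DC ratios, with the macrophage result reported separately.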